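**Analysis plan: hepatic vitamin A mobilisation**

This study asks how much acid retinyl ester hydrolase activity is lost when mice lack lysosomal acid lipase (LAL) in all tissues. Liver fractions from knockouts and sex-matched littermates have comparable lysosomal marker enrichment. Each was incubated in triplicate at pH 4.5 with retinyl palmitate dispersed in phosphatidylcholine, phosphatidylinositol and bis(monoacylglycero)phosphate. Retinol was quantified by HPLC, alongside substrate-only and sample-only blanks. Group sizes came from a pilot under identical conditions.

We will compare total blank-corrected rates directly between genotypes, treating each mouse as one observation. Such a comparison can conceal LAL deficiency when the ester is dispersed in phosphatidylcholine alone, since LAL then works poorly while other acid lipases remain active. Our substrate included two negatively charged phospholipids, so LAL had the activation it needs. No new emulsion or revised sample size is required.

Retinol release will be corrected for both spontaneous hydrolysis and retinol contributed by the sample. Triplicates will be averaged and expressed as nanomoles per hour per milligram of protein. The primary test will be a two-sided Welch's t test at the 5% level, reported with the mean difference and its 95% confidence interval.

Percentage loss will be calculated as 100 × (1 − knockout mean/wild-type mean), and every animal will be plotted. Activity remaining in knockouts will be given in absolute units and attributed to other acid hydrolases. Conclusions will be restricted to this diet, tissue and assay buffer.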